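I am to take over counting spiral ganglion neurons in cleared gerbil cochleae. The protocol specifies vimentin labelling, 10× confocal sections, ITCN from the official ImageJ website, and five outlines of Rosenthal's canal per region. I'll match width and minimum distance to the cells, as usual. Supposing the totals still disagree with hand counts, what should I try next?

I could keep adjusting those two numbers, but they only describe size and spacing. A detector must also decide how faint an object it will accept, and I have left that to whichever copy was downloaded. If it is too permissive, background can be counted however well I describe the cells.

ITCN comes in two versions. The ImageJ website's reportedly has no threshold setting and runs at 0.0, which in guinea pigs gives about 1.6 times the hand count, probably because weak intensity peaks pass as cells. For gerbils I can only suspect a similar excess. If it is there, widening the spacing until the totals agree might just discard real neighbours to offset false detections.

So I'll look for a threshold field first. If there is none, I'll install the UC Santa Barbara version, set 0.1, and keep the dimensions that fit my cells. A colleague can count identical areas from every turn blind, which should show whether the gap closes. Existing guinea pig counts at 0.0 can be multiplied by about 0.63 for a whole-cochlea estimate, but for gerbils I'll calculate my own factor, dividing the manual total by the automated one.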